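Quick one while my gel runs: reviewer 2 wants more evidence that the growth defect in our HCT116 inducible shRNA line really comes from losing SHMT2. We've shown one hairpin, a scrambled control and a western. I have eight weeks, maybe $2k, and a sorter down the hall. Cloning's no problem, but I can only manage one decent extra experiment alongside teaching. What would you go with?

I'd do a rescue with shRNA-resistant SHMT2. Restoring growth while the hairpin is still active answers the off-target concern most directly.

Put silent changes across the target site, or use the plain ORF if the hairpin hits the UTR. Keep the mitochondrial targeting sequence intact and clone it untagged into a constitutive lentiviral vector with an IRES fluorophore your line doesn't already carry. Transduce at low MOI alongside empty vector, then sort pools with modest expression, aiming for near-endogenous protein.

Compare both pools with and without dox in your original growth assay, with three independent repeats. Keep the medium and serum the same, because glycine and serine availability affect SHMT2 dependence. Blot in parallel, and use UTR-specific qPCR to confirm that the endogenous transcript still falls in rescued cells. Allow three weeks for cloning and virus, two for sorting and expansion, and three for assays. It should fit your budget.

If the construct stalls, two independent hairpins are the cheaper fallback, though somewhat less convincing.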